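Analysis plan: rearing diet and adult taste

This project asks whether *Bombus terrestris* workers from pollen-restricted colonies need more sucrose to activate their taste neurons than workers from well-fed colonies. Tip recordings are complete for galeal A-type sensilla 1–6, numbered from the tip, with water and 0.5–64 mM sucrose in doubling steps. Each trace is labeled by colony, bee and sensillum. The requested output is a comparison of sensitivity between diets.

Sensilla 4–6 fire more to pure water than sensilla 1–3, producing spikes that cannot be distinguished from those of the main sugar neuron. Dissolved sugars, even nonstimulating ones, suppress this activity. The increase over water therefore equals sugar spikes gained minus water spikes lost. Neither blank subtraction nor an additive position term recovers the gain, and a diet that merely strengthened water firing could appear to dull sugar sensitivity.

1. We will analyze sensilla 1–3 in every bee from both diets and exclude 4–6.
2. Because the positional pattern has little replication, we will confirm it in each diet's water traces before opening the sucrose data.
3. We will count main-neuron spikes from 0.1 to 1.1 seconds after contact, keeping sensilla separate.
4. We will fit `spikes ~ diet * concentration + (1|colony) + (1|bee) + (1|bee:hair)`, with concentration categorical. The interaction tests whether diet changes the rise above water.
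5. Each diet's threshold will be its lowest concentration significantly above water after multiplicity correction, reported with the preceding step.

Conclusions will apply to these sensilla, since behavioral detection limits may differ.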